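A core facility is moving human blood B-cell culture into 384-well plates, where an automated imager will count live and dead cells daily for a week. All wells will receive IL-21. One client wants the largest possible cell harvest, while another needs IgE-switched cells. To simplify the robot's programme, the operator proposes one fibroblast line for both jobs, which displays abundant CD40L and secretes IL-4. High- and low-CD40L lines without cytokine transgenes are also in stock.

1. What could the shared line cost?

It could cost around half the cells. Secreted IL-4, like added IL-4, can depress survival and expansion alongside IL-21, and abundant CD40L aggravates this.

2. What should the robot dispense instead?

The harvest client should get non-secreting feeders with IL-21 only. The IgE client should get plenty of low-CD40L feeders, IL-21 and a small initial dose of IL-4.

3. What needs verifying on the imager?

Expression labels are relative and supporting evidence is narrow, so image both non-secreting lines with and without IL-4 at several densities, comparing live B cells per well.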